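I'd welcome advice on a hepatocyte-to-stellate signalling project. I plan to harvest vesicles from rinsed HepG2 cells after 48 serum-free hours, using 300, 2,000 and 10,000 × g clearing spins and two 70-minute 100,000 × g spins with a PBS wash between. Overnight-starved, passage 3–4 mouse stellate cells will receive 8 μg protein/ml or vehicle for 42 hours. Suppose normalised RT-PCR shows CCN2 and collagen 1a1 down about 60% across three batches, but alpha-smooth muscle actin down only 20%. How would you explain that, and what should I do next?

Let's first ask what our treated wells receive that vehicle wells don't. They get vesicles, plus whatever pellets with them, including protein aggregates and fragments from serum-starved HepG2 cells. Rinsing, clearing and washing should greatly reduce serum and soluble carryover, so vesicles are the likeliest active material, although vehicle alone cannot prove that. Toxicity would have to be substantial to cut two normalised transcripts by 60%, and relative sparing of alpha-smooth muscle actin argues against a general collapse.

Next, we assume that the reference gene cancels, although adding material to starved cells could shift it. A 1.25-fold rise would account for the whole actin decrease, but we would need an unlikely 2.5-fold rise to explain the other two. No shared normalisation error can create the twofold gap between them.

That gap is biologically reasonable. By passage 3–4, our stellate cells are established myofibroblasts, and stiff plastic keeps driving their contractile programme. CCN2 and collagen transcription can fall while actin expression remains largely sustained.

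So we read this as partial suppression of fibrogenic expression in cells that remain activated, without evidence yet of a return to quiescence. Next, we run a dose response and a time course to about 96 hours, measuring secreted collagen, CCN2 and actin protein, with viability and a second reference gene. To assign the effect to vesicles, we fractionate the pellet by size exclusion and test whether activity follows the CD63- or CD81-positive particles, alongside vesicle-depleted medium. If it does, we can move on to identifying the active cargo.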